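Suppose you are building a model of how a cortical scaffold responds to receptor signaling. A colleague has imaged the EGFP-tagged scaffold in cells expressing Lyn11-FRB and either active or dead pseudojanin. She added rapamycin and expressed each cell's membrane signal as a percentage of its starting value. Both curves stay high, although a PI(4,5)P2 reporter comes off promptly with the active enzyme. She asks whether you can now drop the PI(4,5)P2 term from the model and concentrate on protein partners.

A curve normalized to its starting value tells you only about the protein that was still on the membrane when recording began. That matters because Lyn11-FRB can itself reduce a peripheral protein's membrane localization. Her dead-enzyme cells carry that anchor too, and both curves start at 100% however much was already lost. What remains may be unusually tightly bound. The reporter shows that the lipid fell, but cannot exclude any of this.

So before you drop the term, ask for images without rapamycin of the scaffold alone, the scaffold with anchor, the complete system, and free EGFP. Match expression, total DNA and time after transfection. Put lipid reporters in other wells, since they can also displace the scaffold.

From mean membrane intensity M and cytosolic intensity C, calculate L = 100 × M/(M + C). Compare those values unnormalized, and look at any structures the scaffold normally builds.

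Free EGFP is your floor, so total release leaves 100 × L(EGFP)/L(baseline). Imagine a floor of 16 and a baseline of 20. Every molecule could leave and her curve would still read 80%!

If the anchor lowers L, try less of it or another tether, then verify that localization recovers and rapamycin still releases the reporter.

Also test her negative result without the anchor. Express constitutively active 5-phosphatase IV with the scaffold for about 14 hours, alongside inactive-enzyme and scaffold-only controls. A PI(4,5)P2 reporter should leave while a phosphatidylserine reporter stays. Scaffold loss specific to the active enzyme argues for keeping your term, although recruitment, assembly or indirect effects could be responsible. Direct binding needs testing on PI(4,5)P2 vesicles with and without phosphatidylserine.

Evidence for this interference comes from one protein, so yours may be unaffected. If L is unchanged and well above the floor, use her curves as a measure of retention over minutes.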